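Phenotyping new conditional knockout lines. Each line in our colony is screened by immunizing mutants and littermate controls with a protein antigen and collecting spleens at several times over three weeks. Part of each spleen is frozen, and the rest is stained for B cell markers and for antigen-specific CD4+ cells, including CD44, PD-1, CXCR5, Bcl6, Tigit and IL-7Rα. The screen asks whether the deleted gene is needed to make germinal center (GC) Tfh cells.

A normal PD-1^hi CXCR5^hi frequency does not clear a line. Cells can enter this gate before GCs exist, with only intermediate Bcl6, so a mutant that stalls there may look healthy. Give most weight to GC evidence and Bcl6 quantity.

1. Run a control pilot to find the GC peak and the fold change in high-gate Bcl6. We expect a large rise, but that expectation derives from influenza-draining nodes, and outside findings are inconsistent.
2. Document GCs in both genotypes at every collection, using GC B cell counts and GL7+ IgD-negative regions in sections. The calendar alone cannot tell you the stage.
3. Partition antigen-specific CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates from a single template. Moving boundaries would change the intensities you are comparing.
4. Read Bcl6 as mean fluorescence intensity (MFI). A positivity threshold merges the level induced by dendritic cells with the far higher level that needs B cells.
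5. Tabulate (MFI of high − MFI of naive) / (MFI of intermediate − MFI of naive). Controls should move from around 1 before GCs to well beyond 1 at the peak. Include raw MFIs, since a deletion may alter the intermediate population too.
6. Score GC-Tfh cells only in spleens with GCs and with high-gate Bcl6 distinctly above intermediate. Verify that their frequency parallels GC B cells. Compare genotypes near the control peak, because Bcl6 can decline as GCs recede.
7. After the initial expansion, subdivide intermediate cells. Tigit+ IL-7Rα-negative cells are biased toward GC-Tfh, and Tigit-negative IL-7Rα+ cells toward memory. Look for stepwise increases in Bcl6 from Tigit-negative through Tigit+ to GC-Tfh cells. At about one week, Tigit is too widespread to discriminate.
8. Describe any defect at the population level, because separate harvests do not trace the fate of individual cells.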